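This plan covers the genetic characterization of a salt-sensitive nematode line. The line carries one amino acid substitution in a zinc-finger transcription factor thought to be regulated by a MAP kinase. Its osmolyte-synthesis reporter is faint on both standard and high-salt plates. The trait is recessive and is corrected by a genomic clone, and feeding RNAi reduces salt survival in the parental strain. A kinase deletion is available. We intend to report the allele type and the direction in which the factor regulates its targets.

The primary test will be RNAi against the factor in the substitution line. Existing data cannot distinguish an inactive protein from one locked in a repressing state, because either can be recessive, rescuable and harmful to survival.

Mutant and parental worms will receive gene-specific RNAi or empty vector, with depletion confirmed by qPCR. Reporter recovery in the mutant will indicate that its product actively suppresses expression. Survival will be analyzed separately and is expected to improve only toward the null level.

We will then make two independent nulls and compare wild type with m/m, m/+, m/null, null/+ and null/null, where m is the substitution. If m/m and m/null are both worse than null/null, we will report a harmful activity. We will report loss of function if the allele is no worse than the null in any readout and effective knockdown fails to revert it.

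Regulatory direction will come from the nulls. Several endogenous targets will be measured with and without salt, and lost induction will indicate a positive role. If removing the factor also restores low basal expression in the kinase deletion, and adding it back reverses this, we will conclude that it switches from repressor to activator.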